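Whatever we add to an animal to observe it may also change it, and the controls need not reveal this. I have been reading about lin-42 mutant nematodes, which make adult skin ridges too soon. Some multicopy fluorescent markers almost abolish the defect, possibly because their promoters mop up a regulatory factor. Normal worms have no early ridges to lose, so the markers look harmless. An aid evidently has to be tested where the effect is supposed to appear.

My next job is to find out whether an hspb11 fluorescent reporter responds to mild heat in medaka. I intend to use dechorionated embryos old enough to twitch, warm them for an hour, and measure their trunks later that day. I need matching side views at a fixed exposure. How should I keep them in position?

If I used anaesthetic throughout, it would be my equivalent of the worm marker, with unheated embryos as the uninformative normal worms. It might erase the response, and I would decide that the construct fails in medaka.

That is only a suspicion for this species. In zebrafish, though, about 640 µM tricaine during an hour at 37 °C abolishes hspb11 reporter induction, which seems to come from extra muscle activity rather than from temperature directly. Fortunately a drug, unlike an integrated marker, can be postponed. I will test heated and unheated embryos with and without tricaine, 20–30 per group. If medaka behave likewise, only the undrugged pair should differ. That pair will stay in wells with room to move, and be immobilised and positioned only at readout.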